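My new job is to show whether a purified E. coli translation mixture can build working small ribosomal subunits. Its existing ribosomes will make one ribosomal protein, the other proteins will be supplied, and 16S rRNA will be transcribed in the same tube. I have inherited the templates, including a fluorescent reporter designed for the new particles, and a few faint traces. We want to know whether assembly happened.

First I must establish that native ribosomes ignore this reporter. A published orthogonal Shine–Dalgarno (SD) sequence may be silent or may leak up to about 10% of normal expression. Results differ between labs for unknown reasons. Subunits built from unmodified parts are weak, so simply crediting them with the fluorescence could mistake leak for assembly.

1. I will test the candidate and a normal reporter against native and engineered subunits separately in our PURE system, including a blank without 16S.

2. Leak is native output from the candidate divided by native output from the normal reporter. Discrimination is matched-subunit output divided by native output from the same candidate. I want low leak and high discrimination, even at the cost of brightness.

3. If it leaks, I can give the reporter the pyrimidine-rich complement of the standard strong SD and complement the 16S anti-SD too, preserving antiparallel pairing and start-codon spacing. Leak can drop to background, around 2%. That figure has narrow support, and some cytosine-rich sites translate well, so I will retest with our leader. The new subunits may read other messages, which is acceptable for detection.

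4. The protein gene keeps its normal SD. I will start with 0.03 µM native 30S, 0.3 µM 50S and 0.5 µM of each supplied protein, including purified bS1, on which the complemented pair depends strongly. Templates go in at 20 nM for 16S, 2 nM for the reporter and 4 nM for the protein.

5. If that protein is uS7, uS8 or uS15, it gets two hours of synthesis before rRNA transcription, because it binds early.

6. I will read fluorescence for four hours at 37 °C. Omitting the 16S template must give background. I will also omit the protein template, remembering that some proteins are dispensable and extra templates compete for resources.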